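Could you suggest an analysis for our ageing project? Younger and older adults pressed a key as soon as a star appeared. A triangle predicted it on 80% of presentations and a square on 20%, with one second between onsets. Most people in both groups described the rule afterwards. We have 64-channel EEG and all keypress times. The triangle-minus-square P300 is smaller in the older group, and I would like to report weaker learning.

Your older volunteers could know the rule equally well but wait for the star more often. The enhancement appears to accompany trials on which people use the cue, so caution alone could shrink it. Reports differ between labs, so test this in each age group.

1. Keep correct detections, separating early from late blocks and rule describers from everyone else.
2. Measure parieto-occipital amplitude 300–600 ms after each shape.
3. Give every square trial an unused triangle partner from the same person with a similar response time, preferring the nearest in the session. Run tolerances of 5, 10 and 15 ms, averaging triangle minus square each time.
4. Sort each person's triangle trials into thirds by speed, and calculate fastest minus slowest amplitude.
5. Set both results beside your original effect, bootstrapping whole participants for intervals.

Steps 3 and 4 decide the interpretation. If the difference fades at equal speed but returns within triangles, report cue use, and judge learning from the descriptions. Persistence at all tolerances supports something beyond speed. Count each person's pairs too, since those who ignore the shapes are easiest to match.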